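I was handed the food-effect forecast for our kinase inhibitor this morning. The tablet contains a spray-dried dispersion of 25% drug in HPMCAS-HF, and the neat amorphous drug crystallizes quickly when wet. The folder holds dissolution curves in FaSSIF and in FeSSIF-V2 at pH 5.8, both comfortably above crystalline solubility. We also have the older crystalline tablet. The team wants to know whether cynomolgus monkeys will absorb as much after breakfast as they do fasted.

What will this tablet actually meet? A fed monkey's intestine is reported to lie around pH 5–6, and my fed curve comes from near the top. At 5.0–5.5, HF barely dissolves, so the drug could crystallize inside the wet matrix. I can't count on higher pH downstream to undo that. Above all, I need data at the acidic end.

1. I'll make FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, changing nothing else. Each gets separate triplicate runs, with FaSSIF as the fasted comparator and the crystalline tablet as the control.
2. I'll measure crystalline solubility, Cs, in every medium and convert dissolved concentration, C, to S = C/Cs. I must load at least about twice Cs to see a failure to supersaturate.
3. I'll run finished tablets for about five hours at 75 rpm, since 150 rpm could hide gelling and slow disintegration.
4. I'll put other tablets through gastric medium first. Fed emptying can take five hours, and even one can start crystallization.
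5. I'll examine the leftover solids by powder X-ray diffraction to tell delayed release from crystallization.
6. I'll judge the whole range. If S stays near or below 1 at pH 5.0–5.5 while the control is unaffected by pH, I won't write it off as an artifact. I'll report that food may reduce AUC and Cmax and make Tmax much later and more variable, especially if I find crystals. Supersaturation everywhere would lower my concern.
7. I'll request a fed/fasted crossover with both tablets, sampled to 48 hours with points between 8 and 24. A delay far beyond the control's would implicate the formulation.

The evidence for this pH explanation is thin, and it may not carry over to dogs or people. My forecast can name the risk, but its size must come from the crossover.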